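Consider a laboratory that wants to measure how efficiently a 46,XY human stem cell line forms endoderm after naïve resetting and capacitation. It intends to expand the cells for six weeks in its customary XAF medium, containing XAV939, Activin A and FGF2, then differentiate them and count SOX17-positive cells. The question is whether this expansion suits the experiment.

A hasty assessment would reject XAF for endangering the inactive X, and might take absent XIST as proof of damage. Both conclusions would be mistaken here.

The concern belongs to female cultures. After chemical resetting and capacitation, female H9-EOS cells lose their XIST clouds and H3K27me3 domains faster in XAF than in E8, and bulk XIST vanishes after roughly seven weeks in XAF. Where those marks matter, one expands in E8 and harvests early. A 46,XY line, however, has a single, active X. It has no inactive X to erode, and the absence of those marks is normal.

The ordinary procedure therefore applies. Bank cells after capacitation, feed and passage them in XAF, and make the usual checks of karyotype and pluripotency markers. Start replicate differentiations at similar passage numbers and densities, then divide the SOX17-positive count by the total number of cells scored. There is no need for XIST monitoring or a parallel E8 culture, and the laboratory should expand in XAF as intended.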